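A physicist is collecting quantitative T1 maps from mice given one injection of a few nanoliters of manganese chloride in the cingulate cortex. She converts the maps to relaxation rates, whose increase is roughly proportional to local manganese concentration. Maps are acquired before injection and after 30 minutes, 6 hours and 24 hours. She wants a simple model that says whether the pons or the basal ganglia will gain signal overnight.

Each reading reflects accumulated delivery minus clearance: dC/dt = supply(t − L/v) − kC, with concentration C and clearance constant k. For path length L = 8 mm and speed v ≈ 5 mm/h, the delay is under two hours, so distance barely matters overnight. As the cortex empties, direct supply drops below kC. Therefore predict that even the remote locus coeruleus falls between 6 and 24 h. The nearer pallidum and nigra should rise, possibly resupplied by the loaded striatum. Evidence is limited, so confirm source fading and compare both maps within animals.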